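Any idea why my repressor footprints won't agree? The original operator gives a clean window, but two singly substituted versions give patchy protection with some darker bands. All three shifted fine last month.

My best bet is that the substituted operators are only partly occupied under footprinting conditions. A gel can stabilize weak complexes, whereas DNase gets at the site whenever the repressor lets go. I'd consider these causes in order:

1. Binding is weaker in the footprinting mix. Magnesium, calcium and carrier DNA can expose a modest defect, so add more repressor, reduce the carrier and digest for only 30 to 60 seconds.
2. The protein has lost activity since last month, which would affect weaker sites first. Thaw a fresh aliquot.
3. The substitutions change how the repressor sits. Darker bands can reflect bending or a loosened half-site, which would be a real result.
4. The probes or digests differ. Substitutions can alter cutting of naked DNA, so compare each with its own protein-free ladder, keep at least half uncut, and repurify any showing bands without DNase.

To separate these, titrate fresh repressor from about 0.1 to 100 times the original operator's Kd on all three probes, loading a little of each reaction on a native gel just before adding DNase. If the windows fill in, occupancy was the problem. If patchiness and protein-dependent dark bands persist at saturation, the complexes probably differ, and hydroxyl radical footprinting will show more precisely where.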